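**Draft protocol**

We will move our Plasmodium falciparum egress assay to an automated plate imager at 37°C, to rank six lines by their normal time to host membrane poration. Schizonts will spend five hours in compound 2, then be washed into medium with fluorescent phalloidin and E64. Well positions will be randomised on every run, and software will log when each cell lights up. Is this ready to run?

**Comments**

Edge effects are the obvious objection, but randomised positions keep them from consistently favouring a line. My concern is that no well shows the process free of the reagent used to capture it. Such reagents can shift living systems without visible harm. Beacons for counting an engineered RNA, for instance, can increase that RNA, probably by stabilising it, which takes probe-free cells to discover.

Here E64 holds cells together for the software while acting on the pathway being ranked. I suspect that times will run long and that distinct lines could appear tied.

In conventional microscopy, E64 can delay vacuole rupture and poration roughly twofold, for reasons unknown. Thinner evidence suggests that it masks differences between lines, even when all are dosed alike. Published experience is inconsistent, so test this on your imager before adopting the protocol.

1. Omit E64 from the ranking wells, and start imaging within 4.5 minutes of washout.
2. Pilot to about 30 minutes, and set the window from those wells.
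3. If frames are too sparse to catch poration, report host rupture as its upper bound. Retain cells that ruptured before the first frame.
4. Film separate E64 wells for longer, comparing vacuole rupture times and the gaps between lines with and without the drug.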